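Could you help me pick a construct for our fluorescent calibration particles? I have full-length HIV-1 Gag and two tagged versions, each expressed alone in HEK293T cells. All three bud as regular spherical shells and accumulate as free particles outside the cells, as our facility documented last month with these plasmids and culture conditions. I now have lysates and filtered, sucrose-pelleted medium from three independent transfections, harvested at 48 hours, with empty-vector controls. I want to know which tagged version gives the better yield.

Quantitative westerns of the samples you have will answer this. A pellet band can mislead when nobody knows whether a construct assembles, as with a new domain deletion. Defective Gag can leave cells and sediment without forming recognizable particles, so such constructs need electron microscopy. Your three have already been seen to make shells under the conditions you are using, so go ahead with the usual comparison.

1. Resuspend all pellets in the same volume, and load amounts corresponding to equal volumes of medium. Load equal fractions of the lysates too.

2. Put the samples from each transfection on one blot, including untagged Gag and empty vector. Use the same capsid antibody for pellets and lysates so that detection does not depend on the tag.

3. Run a dilution series of the strongest sample, and quantify only within the linear range. Subtract background, and check that each fusion runs at its expected size.

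4. For yield, divide each tagged construct's pellet signal by the untagged pellet signal from the same transfection. This is the most useful number for your decision, because it reflects how much material a dish supplies.

5. For relative release, calculate 100 × (tagged pellet/tagged lysate) / (untagged pellet/untagged lysate). Low yield with normal release points to lower expression. Low release means that a smaller share of the Gag is reaching the pellet.

6. Calculate both values separately for each transfection, and plot all three replicates with their mean. If the difference between tags is small compared with the scatter, choose whichever suits your optics.

Otherwise, take the construct with the consistently higher yield. You do not need further imaging to make this choice.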